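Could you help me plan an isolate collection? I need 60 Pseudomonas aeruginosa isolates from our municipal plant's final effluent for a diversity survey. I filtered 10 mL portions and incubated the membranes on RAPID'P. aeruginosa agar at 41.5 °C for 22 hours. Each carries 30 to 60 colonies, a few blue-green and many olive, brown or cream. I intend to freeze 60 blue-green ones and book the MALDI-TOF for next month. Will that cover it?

These colonies come from a mixed flora growing on top of a membrane, where some organisms manage to grow that cannot grow on the agar itself. Their colours also mislead. In effluent, most true P. aeruginosa are brown-tinged, and purely blue or green colonies are mostly other species, so your plan could leave you far short.

1. Treat blue, green, brown and mixed shades as presumptive.
2. Pick about 1.5 colonies per isolate needed, which means 90 across those colours.
3. Restreak each directly on RAPID'P. aeruginosa agar, up to eight per plate, and incubate at 41.5 °C for 21 ± 3 hours.
4. Keep those that regrow with a target colour, and identify them by MALDI-TOF before adding them to the collection.

Expect roughly a quarter to fail. Almost all true P. aeruginosa regrow, so twelve plates cheaply remove most unwanted organisms and should leave you near 60 real isolates. These proportions rest on limited evidence, so identify your first batch promptly and adjust the number of picks.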